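To learn whether a site on the inner face of a membrane transporter matters for binding, biochemists modify it chemically and measure the binding lost. Even abundant reagent can give a misleadingly small loss, because little crosses the membrane. Adding enough detergent to open the cells reveals the full effect.

Pharmacologists test antibiotics on bacteria growing in catheter pieces implanted in rodents. An effective drug may fail in intact tubes, probably because tissue blocks the ends, so the tubes are slit lengthwise first. In each case a weak response can reflect how little agent arrived.

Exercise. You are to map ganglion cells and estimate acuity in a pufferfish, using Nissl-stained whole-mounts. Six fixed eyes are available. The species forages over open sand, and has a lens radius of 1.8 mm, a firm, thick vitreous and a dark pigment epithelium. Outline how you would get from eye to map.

Solution. The stain is another agent delivered from outside, the neurons are its target, and residual vitreous may obstruct it as the membrane and plug do. Expect any error to lower density and acuity. The match stops at the remedy, because this covering lies outside the tissue and can be taken off, so detergent is not called for.

Where to look comes from triggerfish. Their vitreous can adhere most along the central meridian and weaken staining there, probably making a continuous streak seem patchy and its peak two to three times too low, while the periphery counts normally. In a pufferfish this is a suspicion to test.

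Remove the gel without scraping, recheck the meridian, and record remnants. Bleach the pigment overnight in 3% hydrogen peroxide in buffered saline, then rinse, mount ganglion side up, dry overnight in formalin vapour, and stain. Compare centre with periphery. If faint areas overlap the likely streak, clean another retina more thoroughly, which should fill any false gaps. Count about 200 sites only once staining is even.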